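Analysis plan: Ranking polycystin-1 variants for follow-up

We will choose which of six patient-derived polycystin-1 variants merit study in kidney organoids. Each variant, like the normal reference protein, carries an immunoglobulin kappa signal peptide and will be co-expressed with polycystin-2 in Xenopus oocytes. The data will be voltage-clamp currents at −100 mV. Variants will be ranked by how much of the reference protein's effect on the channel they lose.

Rankings will use wild-type polycystin-2, injected at 90 ng and recorded on day 7. Recording at days 3–5 would leave the channel-alone baseline undetectable. After subtracting age-matched water controls, we will divide each co-expression current by that baseline and compare the ratio with the reference protein's ratio.

F604P will not serve as a shortcut. Reference polycystin-1 raises wild-type current but reduces this mutant's inward current, so a defective variant could appear stimulatory. Because the schedule has limited validation, we will first confirm a baseline clearly above background in healthy cells.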